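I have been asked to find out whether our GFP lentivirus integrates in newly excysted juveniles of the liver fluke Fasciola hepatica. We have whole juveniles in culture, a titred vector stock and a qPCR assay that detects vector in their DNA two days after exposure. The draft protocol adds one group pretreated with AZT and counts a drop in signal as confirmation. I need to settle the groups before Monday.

I can't let AZT decide this. In intact schistosomula, antiretrovirals can leave provirus signal undiminished despite integration. That includes nevirapine, which needs no activation, so swapping drugs won't reliably help. The evidence is thin and may not extend to Fasciola, so I'll test sensitivity as a side question and check the same stocks in mammalian cells.

My deciding comparison will be active, DNase-treated vector against an equal dose held at 65°C for two hours. Early and late cDNA at 24–48 hours should be near background after heating. I'll also preamplify between the vector and fluke retrotransposons with two anchor sets, then divide vector copies by those in equally diluted, unamplified DNA. Active vector should score clearly higher.

Intact particles could still deliver DNA that never integrates, so I need sequenced junctions. I'll require the vector end plus at least 30 uniquely mapped fluke bases at mapping quality 30, remove duplicates and merge sites within 250 bases. Those where the vector's terminal CA directly meets host DNA get their own tally. If I find them and heating abolishes the signal, an unchanged AZT group won't overturn my call.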